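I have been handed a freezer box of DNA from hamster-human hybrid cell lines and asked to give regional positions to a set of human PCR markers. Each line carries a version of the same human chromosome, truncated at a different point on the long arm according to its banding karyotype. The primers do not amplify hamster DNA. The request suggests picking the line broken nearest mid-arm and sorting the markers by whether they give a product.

First I must test several lines together and see whether their losses nest. I will order them by breakpoint and add known distal markers spread along the arm. A marker missing from a longer chromosome should be missing from all shorter ones. One line is insufficient because a fragment surviving elsewhere would amplify and look proximal. Wheat's 1AL6 deletion apparently keeps distal markers that the longer 1AL3 lacks, and these hybrids could behave similarly. If any line repeatedly breaks the order for several markers, I will discard its boundary and map with the consistent ones.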